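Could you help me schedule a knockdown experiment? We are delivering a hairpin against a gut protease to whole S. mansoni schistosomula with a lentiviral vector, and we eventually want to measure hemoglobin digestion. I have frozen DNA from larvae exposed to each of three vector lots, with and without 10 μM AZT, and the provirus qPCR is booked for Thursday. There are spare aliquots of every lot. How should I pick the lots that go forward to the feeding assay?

The usual approach is to keep lots whose signal falls with AZT, but that could eliminate every good lot you have. Whole schistosomula can give roughly equal treated and untreated signals even when the vector integrates. Nevirapine, which requires no activation, is no dependable remedy. This has been observed in only one laboratory, so record your own drug response without selecting on it.

Instead, test each DNase-treated lot against a matched dose held at 65°C for two hours. Advance lots whose signal disappears with heating and whose active vector yields authentic vector–genome junctions. Then confirm knockdown separately before measuring digestion.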